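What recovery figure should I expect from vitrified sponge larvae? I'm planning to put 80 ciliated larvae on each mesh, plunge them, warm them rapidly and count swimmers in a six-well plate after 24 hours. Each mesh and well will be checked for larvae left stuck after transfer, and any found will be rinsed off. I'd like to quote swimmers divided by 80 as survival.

Best answer: Most people would worry about losing larvae in transfer, but your inspection covers that.

I'd question whether the things you count afterwards are the same units you loaded. If an injured body can separate into parts that each keep moving, one survivor may be scored repeatedly. Coral larvae seem to crack this way when vitrified, leaving convincing miniature swimmers. I don't know that sponge larvae do, so I can't offer a number, but any such splitting would flatter your protocol, even with totals below 80.

Find out whether your swimmers are full-sized before calling each a survivor. Exclude spinners and irregular scraps, keeping only normally shaped larvae that swim forward. Photograph about 100 at random, pooling wells, with a scale, and do the same for untreated and cryoprotectant-only larvae of the same age. Compare volume histograms, using a formula suited to their shape. Matching distributions would support your calculation. A strong downward shift confined to the vitrified group would suggest fragments, and you should then quote the percentage as an upper limit, alongside the median volume ratio.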